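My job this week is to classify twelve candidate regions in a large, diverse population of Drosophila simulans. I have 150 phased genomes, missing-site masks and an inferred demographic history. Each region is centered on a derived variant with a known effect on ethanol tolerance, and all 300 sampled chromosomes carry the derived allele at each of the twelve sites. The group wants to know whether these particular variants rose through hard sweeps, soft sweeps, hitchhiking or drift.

I'll start by simulating the usual five classes under this population's inferred history, since demography shapes every statistic the classifier will see. Those classes are hard, soft, hard-linked, soft-linked and neutral.

Do I need more? I would if the alleles were still segregating. A model trained on completed sweeps tends to call a centered partial hard sweep linked, and only occasionally soft, and adding partial classes with their linked counterparts recovers most of those. But every sampled chromosome carries each of my variants. Their rise is effectively over, so completed sweeps are the right training examples.

I'll go ahead with about 2,000 simulations per class across 11 subwindows, placing selection centrally for sweeps and in a random flank for linked examples. After applying our masks and estimated mispolarization rate, I'll calculate the statistics, normalize them across subwindows and train the network. Reports on how these classifiers behave are mixed, so I'll inspect a held-out confusion matrix. Then I'll read the calls normally, taking a linked call as a reason to look nearby.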